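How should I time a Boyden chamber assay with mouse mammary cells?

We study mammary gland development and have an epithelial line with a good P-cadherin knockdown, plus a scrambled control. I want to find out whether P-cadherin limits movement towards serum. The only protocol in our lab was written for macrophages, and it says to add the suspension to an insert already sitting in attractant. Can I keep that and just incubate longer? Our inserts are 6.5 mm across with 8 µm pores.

Best answer: The extra time needs to come before the cells meet the attractant. P-cadherin acts at contacts between cells, and making a suspension pulls those apart. Scrambled cells may slip through the pores before reconnecting, which pushes their count up towards the knockdown's. Give them a crowded, gradient-free night on the filter first.

1. Detach both lines, wash out the serum and resuspend in serum-free medium. Omit insulin and IGF1, which can suppress junction formation. Check your recipe, since mammary media often contain insulin.
2. Seed so that neighbours touch. Multiply membrane area by a starting density of 120,000 cells/cm². Your 0.33 cm² filters need about 40,000 cells each.
3. Leave them for 12 hours with 100–200 µL above and 600 µL below, both serum-free. This replaces starvation in the flask.
4. Fix a spare insert of each line to see how many cells have already crossed.
5. Lift the others, without disturbing the layer, into wells containing 10% serum. The upper medium stays serum-free.
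6. Fix about 6 hours later if the line is fast, or 10–24 hours later if it is slow. Swab the top, stain and count the underside.
7. Calculate knockdown divided by scrambled within each experiment.

The evidence behind this concerns NECTIN1 in melanoma, and your cells may not build junctions when starved. Pilot the density and settling time, and choose conditions where controls stay viable and show P-cadherin or α-catenin at their borders at transfer. If they tolerate it, 24 hours of starvation may widen the difference.

Finally, run both lines at high and low density, with and without settling, holding total starvation constant. If contacts are the restraint, sparse or unsettled controls should move more like the knockdown. Only believe a finding of no effect once you have seen junctions in the controls.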